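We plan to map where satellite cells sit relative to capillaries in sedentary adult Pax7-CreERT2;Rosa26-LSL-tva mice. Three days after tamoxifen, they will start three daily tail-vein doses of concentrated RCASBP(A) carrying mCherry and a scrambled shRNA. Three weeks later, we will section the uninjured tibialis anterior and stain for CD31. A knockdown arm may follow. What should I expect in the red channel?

You are aiming a tool that favors dividing cells at a population that rarely divides. That sounds like a recipe for blank sections, but a preference can fall well short of a requirement. An inefficient process, given plenty of material and several chances, may reach enough cells for an assay that scores them individually.

Here the tool is RCAS, and avian retroviruses depend less strictly on mitosis than murine leukemia virus does, which may be why labeling occurs. Assuming failure could cost you a workable experiment. Injuring the muscle to help would leave you mapping activated cells in disrupted tissue.

Repeated intravenous doses of concentrated RCAS can label enough TVA-expressing satellite cells to score, even for a knockdown, with no injury. If it works for you, expect red single cells that are over 95% Pax7+ and under 5% MyoD+, plus a small percentage of red fibers. In your later arm, more MyoD and more red fibers per red single cell would indicate lost quiescence.

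The evidence is thin and other labs' results are mixed, so try your schedule on a few mice first. Measure the labeled fraction of all Pax7+ cells, inject mice lacking TVA for background, and give EdU during dosing to see whether dividing cells are favored. Then set your dose and section count from that yield, and present the map as describing labeled cells only.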